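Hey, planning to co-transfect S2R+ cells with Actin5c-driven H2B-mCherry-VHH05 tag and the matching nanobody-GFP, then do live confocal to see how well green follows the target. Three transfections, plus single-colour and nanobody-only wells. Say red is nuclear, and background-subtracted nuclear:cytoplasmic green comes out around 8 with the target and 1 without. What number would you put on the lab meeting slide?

Your comparison rests on the target being the only thing that makes green accumulate in the nucleus. Nanobody-GFP is roughly 40 kDa, small enough to pass through nuclear pores, so a ratio near 1 on its own is what you would expect. Taking the ratio within each cell also cancels laser power and detector gain, provided the nuclei aren't saturated.

One thing that wouldn't cancel is mCherry signal leaking into the green channel, since only the target cells have a bright red nucleus. To explain the result, though, it would have to supply about seven eighths of the nuclear green. That is very unlikely with ordinary filters, and your red-only wells measure it directly.

The tag could in principle misdirect the target, leaving the nanobody faithfully reporting an artificial location. But you see red in the nucleus, where H2B belongs, and the nanobody has no nuclear preference on its own. Mistargeting therefore isn't a plausible explanation here.

The balance of the two proteins also varies between cells. Excess nanobody stays free and pulls the ratio towards 1, while excess target depletes the cytoplasm and makes the ratio large and sensitive to background subtraction. This can move the value severalfold from cell to cell, so it describes your expression conditions and isn't a measure of affinity. It cannot plausibly create the recruitment without binding.

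I'd put 8 on the slide, with its control beside it: "Nanobody-GFP nuclear:cytoplasmic ratio of about 8 with tagged H2B, versus about 1 without." Show the individual cells and the three transfection means next to a representative image pair. That is about eightfold nuclear enrichment, and good evidence that the nanobody follows its target in live cells.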